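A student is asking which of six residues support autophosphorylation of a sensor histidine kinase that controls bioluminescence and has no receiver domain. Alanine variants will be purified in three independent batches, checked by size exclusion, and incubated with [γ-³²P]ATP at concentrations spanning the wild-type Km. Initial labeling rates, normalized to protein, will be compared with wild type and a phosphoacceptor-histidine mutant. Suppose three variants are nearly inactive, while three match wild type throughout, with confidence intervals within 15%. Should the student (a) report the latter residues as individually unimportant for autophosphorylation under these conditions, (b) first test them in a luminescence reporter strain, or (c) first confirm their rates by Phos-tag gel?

Radioactivity in the kinase band registers phosphate transferred from ATP and still attached to the protein. The student wants its initial rate of accumulation to mean autophosphorylation activity, and an unchanged rate to mean that a side chain is individually unimportant for that reaction.

For the first step to hold, the label must be on the correct residue. The phosphoacceptor-histidine mutant tests this, exposing any labeling at other sites or by a contaminating kinase. Accumulation must also reflect phosphate addition without a substantial competing loss. In a hybrid kinase, transfer to an attached receiver and subsequent hydrolysis could distort the signal, but this protein has no receiver domain. Phosphohistidine is acid-labile, yet handling losses should affect the same linkage similarly across variants, and initial rates avoid a plateau at which slow and fast enzymes look alike.

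For the second step, the assay must be able to reveal a defect. Saturating ATP could conceal weakened nucleotide binding, but the concentrations span the Km and the three variants match throughout. An error in concentration or a poor preparation could create an accidental match, but protein normalization, size exclusion and three independent batches make that unlikely. The nearly inactive variants show that losses are detectable, and confidence intervals within 15% put a real bound on any remaining effect. Redundancy between residues is possible, but the word "individually" already allows for it.

A luminescence strain would register the combined outcome of expression, sensing, phosphotransfer, phosphatase activity and downstream regulation. A difference there could be interesting, but it would not overturn a rate measured with purified protein, and the proposed claim says nothing about signaling in cells. A Phos-tag gel would measure the same reaction again, generally with less precision for early time points, and there is no unresolved artifact for it to address.

Each link the claim needs is supported by the design, so the student should choose (a), reporting the three residues as individually unimportant for autophosphorylation under these conditions, within the measured 15% bound.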